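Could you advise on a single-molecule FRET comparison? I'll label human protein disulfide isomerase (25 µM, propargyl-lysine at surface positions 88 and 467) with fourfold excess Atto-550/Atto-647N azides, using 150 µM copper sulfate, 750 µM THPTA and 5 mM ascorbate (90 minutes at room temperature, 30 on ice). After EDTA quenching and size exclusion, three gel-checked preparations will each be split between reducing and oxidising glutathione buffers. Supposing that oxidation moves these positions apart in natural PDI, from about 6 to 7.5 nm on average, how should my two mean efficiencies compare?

Your distances sit on either side of this dye pair's Förster radius, roughly 6.5 nm, where efficiency is most sensitive to movement. The question is whether the labelled protein will still move as natural PDI does.

Two substitutions and two dyes could disturb folding or favour one conformation. However, both sites are on the surface, outside the catalytic CGHC motifs, and click labelling doesn't use the cysteines. To erase the contrast, the labels would have to disable switching in most molecules, which is unlikely. A gel can't show function, so an insulin reduction assay against wild type would be the direct confirmation.

Copper and ascorbate also generate oxidants that could damage the catalytic cysteines. Here, the fivefold excess of THPTA over copper limits that damage, and EDTA and size exclusion remove the metal. The paired cysteines also tend to oxidise to their normal disulfide, which your reducing buffer reverses. A small irreversibly oxidised fraction would narrow the difference without changing its direction.

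Expect a clearly lower mean efficiency in oxidising buffer. Using E = 1/[1 + (r/R₀)⁶], rough values are 0.6 for reduced PDI and 0.3 for oxidised PDI. Because PDI samples several conformations and the dyes have flexible linkers, the measured gap may be somewhat smaller, but it should be readily resolved among molecules carrying both donor and acceptor.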